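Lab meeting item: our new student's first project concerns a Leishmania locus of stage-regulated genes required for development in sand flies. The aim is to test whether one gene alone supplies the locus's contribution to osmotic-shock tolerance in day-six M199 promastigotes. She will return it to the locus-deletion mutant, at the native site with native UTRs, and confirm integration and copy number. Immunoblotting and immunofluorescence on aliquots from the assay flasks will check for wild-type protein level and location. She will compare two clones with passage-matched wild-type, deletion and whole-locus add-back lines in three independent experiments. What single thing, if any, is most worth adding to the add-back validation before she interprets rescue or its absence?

Let's ask what could make this add-back mislead us. Complementation works when the restored gene makes the right amount of protein, in the right place, in the cells being tested. In Leishmania that is easily lost, because regulation is largely post-transcriptional and depends on UTRs, while episomes and ribosomal-locus insertions can give the wrong dose or timing. Here we have the native site, native UTRs and confirmed copy number. Removing the neighbouring genes could still disturb RNA processing or protein trafficking, but the immunoblot and immunofluorescence would show that.

Next we might worry about stage. Day-six cultures are mixtures of forms, and a stage-regulated gene validated in one culture could be poorly expressed in another. Her aliquots come from the assay flasks themselves, however, and immunofluorescence will show whether a normal bulk signal hides an unusual fraction of expressing cells. Expression in culture also need not predict expression in the sand fly. That would matter for a claim about development in the vector, but our question concerns osmotic tolerance in M199, exactly where she is checking the protein.

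Could the genetic background fool us? Aneuploidy and drift during transfection and passage are real possibilities, but two clones and passage matching guard against them, and the whole-locus add-back tests whether the deletion phenotype is reversible by the locus at all. It also gives us the right benchmark for full rescue, with three independent experiments showing how reproducible the differences are. Sequencing every line or measuring transcripts would be unlikely to change our reading.

If the planned checks pass and the whole locus rescues, then matching rescue in both clones means this gene suffices for the locus's contribution under these conditions. Partial or absent rescue means something else in the locus is also needed, without showing that this gene plays no part. We are left with little risk of misreading either outcome, so nothing needs adding and she should go ahead as planned.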